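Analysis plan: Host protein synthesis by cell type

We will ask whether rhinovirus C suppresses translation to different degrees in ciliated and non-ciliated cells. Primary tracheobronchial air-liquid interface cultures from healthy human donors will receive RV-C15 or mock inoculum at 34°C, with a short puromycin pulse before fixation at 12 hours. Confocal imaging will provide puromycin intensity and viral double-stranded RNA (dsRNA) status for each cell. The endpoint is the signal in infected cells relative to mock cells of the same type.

Cell type will be defined by nuclear FOXJ1 in both arms, with apical acetylated α-tubulin tufts recorded as a separate variable. In this system the virus replicates mainly in FOXJ1-positive cells, only some of which carry tufts. Grouping by tufts would therefore compare bare, infected cells of the ciliated lineage with mock cells largely of other lineages, confusing a lineage difference with an effect on translation.

Signals will be assigned to cells using orthogonal views of stacks taken at 1 µm steps. For each donor and FOXJ1 class, we will divide mean background-corrected puromycin intensity in dsRNA-positive cells by that in matched mock cells.

Because the staining pattern is supported by micrographs without counts, and results vary between laboratories, we will first cross-tabulate FOXJ1 against tufts in our dsRNA-positive cells. Numerous tufted, FOXJ1-negative cells would require another lineage marker. We expect a FOXJ1-positive majority that includes untufted cells, in which case all FOXJ1-positive cells will enter the ciliated-lineage ratio, whatever their tuft status.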